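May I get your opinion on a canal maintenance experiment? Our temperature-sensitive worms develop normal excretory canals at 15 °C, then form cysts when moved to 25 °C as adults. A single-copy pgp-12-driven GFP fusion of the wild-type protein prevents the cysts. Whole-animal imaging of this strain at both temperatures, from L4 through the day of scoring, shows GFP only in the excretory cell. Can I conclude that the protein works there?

Most people would read this rescue as cell-autonomous action, and here that is right. Trouble arises with phenotypes scored at hatching, because pgp-12 and glt-3 also drive expression in other embryonic tissues. Those cases need a cleaner promoter, such as T28H11.8, or cell-specific depletion. Your defect begins after an adult temperature shift, and you have imaged the rescuing protein throughout that window. Go ahead and compare cysts in shifted mutants with and without the transgene, and report that excretory cell expression is sufficient to maintain adult canals.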